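To find receptors for the protein Tau, researchers fuse it to an enzyme that marks its neighbours. With the enzyme at Tau's N-terminus, binding to cells can vanish, probably because a binding region is covered. The C-terminal fusion still binds. A reporter can thus erase the interaction that it was meant to reveal.

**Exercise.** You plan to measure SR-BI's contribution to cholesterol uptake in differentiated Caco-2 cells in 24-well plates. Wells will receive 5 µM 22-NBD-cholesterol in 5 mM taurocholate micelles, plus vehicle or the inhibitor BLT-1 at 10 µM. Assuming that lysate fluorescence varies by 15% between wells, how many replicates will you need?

**Solution.** Any power calculation needs the effect on the labelled substitute, which may have different partners from the natural molecule. Cholesterol corresponds to Tau, and NBD to the enzyme. Here, however, the signal stays bright, probably through passive entry, so good uptake cannot validate the probe. Expect about 100% of vehicle after BLT-1, falsely suggesting an idle receptor.

No number of replicates will recover SR-BI activity that NBD hides. Since findings vary between laboratories, first pilot it beside 21-methylpyrenyl-cholesterol, for which you should expect a fall of over 60%. Lyse in 0.5% SDS, and read pyrene at 330/400 nm and NBD at 470/530 nm. Treat NBD as passive only after checking carriers, ezetimibe and transporter knockdown. Calculate replicates from the responsive tracer's own effect and variance.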